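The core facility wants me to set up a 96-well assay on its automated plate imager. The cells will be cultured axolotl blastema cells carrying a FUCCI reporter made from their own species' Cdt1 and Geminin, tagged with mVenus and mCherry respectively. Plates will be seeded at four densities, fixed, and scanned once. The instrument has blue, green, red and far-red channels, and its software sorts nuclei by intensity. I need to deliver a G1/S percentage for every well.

The software will happily name its two-color class G1/S. But in cultured axolotl cells this reporter is double-positive both there and from G2/M through mitosis, and a single scan of two colors can't tell those apart. I'd be overcounting by however many G2/M cells each well holds.

Experience with this varies from lab to lab, so my first plate will be a DAPI check. I'll find early mitoses and note their colors, then plot integrated DAPI for double-positives against mVenus-only nuclei. With mCherry-only mitoses and near-G1 DNA in the double-positives, I can keep the default. With an unreadable result, the column becomes "G1/S or G2/M." With two-color mitoses or a doubled-DNA group, I'll put EdU in the far-red channel, reasoning that G2/M cells have just replicated and G1/S cells haven't detectably begun.

That would take five steps.

1. I'll try several pulse lengths in spare wells at each density, because the pulse has to span G2 plus M in these cultures.
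2. I'll fix in 4% paraformaldehyde, permeabilize, and stain with Click-iT 647 and DAPI.
3. I'll pick a pulse that labels the mitoses and most mCherry-only nuclei while leaving mVenus-only nuclei largely blank. Blank mitoses mean trying longer. Many labeled mVenus-only nuclei mean cells have divided during the pulse, so I'd try shorter while still covering G2 plus M.
4. On the assay plates, I'll have the classifier pull out mitoses by condensed chromatin first. It will then call mVenus-only nuclei G0/G1 and mCherry-only nuclei S/G2.
5. I'll split the remaining double-positives by EdU. The negatives are G1/S. The positives might include early S cells or labeled daughters, so they stay probable G2/M unless doubled DNA or condensing chromatin settles it.

The number I'll export for each well is its double-positive percentage multiplied by the EdU-negative share of those nuclei.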